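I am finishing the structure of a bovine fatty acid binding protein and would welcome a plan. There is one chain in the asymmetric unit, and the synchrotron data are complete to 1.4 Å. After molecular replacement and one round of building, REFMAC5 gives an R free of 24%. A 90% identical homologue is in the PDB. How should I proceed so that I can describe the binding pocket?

How much outside help a model needs depends on how many reflections there are per atom. Beyond 3 Å there are few, and REFMAC5 benefits from homologue restraints followed by a separate jelly-body run. In that range riding hydrogens are best omitted, because they tend to add about half a point to R free.

Your data extend to 1.4 Å, so that advice does not apply, and ordinary refinement is right.

Include riding hydrogens with MAKE HYDROGEN ALL. At this resolution they improve the treatment of close contacts and account for a little real scattering. Use automatic weighting and standard geometric restraints, and run about ten cycles at a time. You do not need restraints to the homologue, which could blur real differences in the pocket.

Between runs, correct side chains against the maps, add waters and alternative conformations, and fit any ligand into clear difference density. Try anisotropic B factors, keeping them only if R free drops appreciably. Finish with MolProbity and a last inspection of the difference map.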